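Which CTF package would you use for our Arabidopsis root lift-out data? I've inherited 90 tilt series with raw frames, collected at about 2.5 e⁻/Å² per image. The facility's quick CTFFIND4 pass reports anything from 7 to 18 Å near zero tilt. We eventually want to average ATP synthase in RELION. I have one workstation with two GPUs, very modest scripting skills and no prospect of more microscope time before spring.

I'd use Warp, through WarpTools on Linux. It fits the CTF using the geometry of the whole tilt series, which stabilises defocus estimates, runs well on two GPUs and exports to RELION with little scripting. The quick CTFFIND4 spread more likely reflects thickness than your dose, which near zero tilt mainly affects the confidence score. Thick series may fit to only modest resolution in any package, so don't discard anything on that alone.

Try six series spanning good to poor:

- Start from the frames and mdoc files, checking pixel size, gain orientation and dose. Use a 1×1 spatial motion grid.
- Fit about 30 to 7 Å, with a defocus search comfortably covering your targets. Narrow this to 10 Å for weak series.
- Remove dark tilts, align through the AreTomo or IMOD wrapper, check defocus handedness, then run the tilt series CTF fit.
- Look for matching rings and plausible defocus across neighbouring tilts. Plot fit resolution at zero tilt relative to the lamella against tomogram thickness. If thin series fit poorly, check for crystalline ice.

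Then process all 90, build an ATP synthase reference from the best, usually the thinnest, and add weaker series if they improve it. Particle numbers may well limit you before the CTF does.

RELION 5 with CTFFIND4 is the simpler alternative if you want one graphical interface throughout, while IMOD's Ctfplotter is best for inspecting stubborn series by hand.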